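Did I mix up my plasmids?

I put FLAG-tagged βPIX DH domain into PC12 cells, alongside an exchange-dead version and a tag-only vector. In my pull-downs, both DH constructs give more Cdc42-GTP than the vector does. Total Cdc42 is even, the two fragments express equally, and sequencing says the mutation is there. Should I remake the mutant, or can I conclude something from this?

Your plasmids may be fine. Killing exchange activity need not kill binding. Active non-muscle myosin II grips Dbl-family GEFs by the DH domain and suppresses them, so flooding a cell with either fragment can knock the native GEFs loose to activate Cdc42. A fresh clone would behave the same way.

What matters most is keeping the vector as your reference. Work out (pulled-down/total Cdc42) for each fragment and divide by the same ratio for the vector. Comparable rises point to a noncatalytic effect, which normalizing to the mutant would erase.

Then I would do the following.

1. Write down everything the fragment binds. Soaking up substrate or an activator should reduce the signal. Soaking up an inhibitor should increase it, which fits your blot.
2. Standardize feeding and lysis times. NGF briefly separates βPIX from myosin within about ten minutes, so uneven handling could fool you.
3. Immunoprecipitate native βPIX using an epitope outside the DH domain, and probe for myosin IIB. The myosin-to-βPIX ratio should fall with both fragments.
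4. Treat control cells with blebbistatin, initially 50 µM for 30–60 minutes, to see whether freeing GEFs another way also activates Cdc42.
5. Probe for Rac1 as well. Myosin inhibition seems to favor Cdc42 in neurons but can activate Rac1 in fibroblasts.
6. Find out which event comes first. Active Cdc42 can break the complex, apparently through PAK1 and myosin heavy chain phosphorylation. Check that binding still falls with dominant negative PAK1, and that depleting endogenous GEFs weakens activation. You may need to deplete several.

Do run these checks, because support for this explanation is slim, not every lab gets the same result, and alternatives remain open. I would not extend it to cells with little myosin-bound GEF, or to a full-length dead GEF, whose other domains can make it dominant negative.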